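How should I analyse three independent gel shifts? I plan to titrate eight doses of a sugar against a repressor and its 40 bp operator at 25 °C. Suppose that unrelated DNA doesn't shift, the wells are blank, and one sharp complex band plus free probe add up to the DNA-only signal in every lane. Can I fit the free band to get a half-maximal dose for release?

**Best answer:** You are inferring one quantity from a total, here everything missing from the free band. That misleads when something else contributes, much as swelling can add to a dividing cell's buoyant mass and pass for biosynthesis. In gel shifts, the extra contributor is precipitated DNA. A ligand that prevents precipitation raises free probe even when affinity barely changes.

But that requires probe outside your two bands, and they account for all of it. With specific binding and empty wells, every gain in free probe is a loss of complex.

So yes, fit the free band. Divide it by the DNA-only signal, fit each experiment separately against sugar concentration, and report the mean and spread of the three midpoints, along with the protein concentration used.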